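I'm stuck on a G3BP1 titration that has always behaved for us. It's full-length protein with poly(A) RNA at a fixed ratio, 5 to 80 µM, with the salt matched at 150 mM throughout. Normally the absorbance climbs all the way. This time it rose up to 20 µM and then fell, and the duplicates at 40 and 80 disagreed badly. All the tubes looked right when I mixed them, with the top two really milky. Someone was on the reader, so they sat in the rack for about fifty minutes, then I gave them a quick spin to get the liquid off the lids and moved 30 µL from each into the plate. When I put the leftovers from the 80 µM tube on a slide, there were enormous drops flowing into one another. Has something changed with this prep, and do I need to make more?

Your prep is very probably fine, so don't make more. The droplets fused and settled during the wait, and the spin pulled down more, so your 30 µL samples missed much of the dense phase. The most concentrated tubes suffer most because their drops grow largest. Milky tubes and flowing drops are what healthy G3BP1 should give.

Repeat it when the reader is free, adding the RNA last, directly in the wells. Mix, skip the spin and read at a fixed time, say two minutes. If protein is tight, 20, 40 and 80 µM in duplicate will show whether the climb is back. Use fresh mixtures, since resuspending won't restore the original droplet sizes.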